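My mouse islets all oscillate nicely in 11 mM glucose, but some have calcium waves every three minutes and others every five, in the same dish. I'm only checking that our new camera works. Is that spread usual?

Yes, that's usual. Slow calcium oscillations in mouse islets at 11 mM glucose typically have periods of a few minutes, and each islet sets its own rhythm, so three and five minutes in one dish is unremarkable. Seeing neighbors keep different time is also good evidence that your camera is recording real signals.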